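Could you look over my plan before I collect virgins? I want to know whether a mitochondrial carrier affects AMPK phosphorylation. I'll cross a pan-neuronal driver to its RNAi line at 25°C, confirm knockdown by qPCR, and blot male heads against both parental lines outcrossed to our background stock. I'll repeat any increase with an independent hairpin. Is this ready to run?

Not quite. Your controls leave the active reagent out altogether, where they ought to leave out only its specificity. Reagents have effects just by being present, and omission controls assign all of those to the intended target.

Cytometrists meet this in marrow cultures, where mast cells grab antibodies regardless of what they recognize. A tube with the antibodies omitted looks clean, so the sticky cells get counted as positives. It takes an irrelevant antibody to expose them.

Your outcrossed parents are that clean tube, since neither drives a hairpin. You risk overstating the carrier's effect, or inventing one. Expressing a hairpin in neurons can by itself give two to three times the usual head phospho-AMPK, even with nothing in the fly to silence. RNAi activation is the probable reason, though unproven. Your qPCR cannot separate the two effects, and the independent hairpin may reproduce the artifact.

Set up another cross, of your driver to a non-targeting hairpin with matching vector, landing site and background. Add two or three lines against genes unrelated to AMPK. Rear and blot them all together, and believe an increase only when it stands clearly above those driven controls.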